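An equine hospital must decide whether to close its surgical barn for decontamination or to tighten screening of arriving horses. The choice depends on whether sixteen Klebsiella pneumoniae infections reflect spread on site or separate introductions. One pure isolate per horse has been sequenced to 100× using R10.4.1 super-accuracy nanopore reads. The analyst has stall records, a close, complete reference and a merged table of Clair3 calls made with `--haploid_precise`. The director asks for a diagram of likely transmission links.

Question 1. Why could a diagram drawn from this table mislead the director?

Clair3 can wrongly class a strongly supported SNP as heterozygous, which this setting then omits. Omission from all carriers can make separate introductions resemble local spread, and recounting the table's sites cannot repair it. Omission from only some carriers can separate linked horses if blanks are read as reference. Retaining every heterozygous call introduces more mistakes than it removes.

Question 2. How should the analyst rebuild the table?

The essential step is to obtain candidates from two callers. Using reads mapped to the reference, the analyst runs Clair3 with the appropriate model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`, and separately runs PACU or BCFtools. Each output is filtered at a starting allele frequency near 0.8, with a quality cutoff suited to its own score distribution.

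Every position retained by either caller in any isolate is then recounted in all sixteen. A base needs a clear majority on each strand, and anything less is recorded as N. Disagreements are examined by running Clair3 without its haploid setting, with heterozygous calls restored only when the counts and second caller agree.

Repeats stay in when reads map uniquely at normal depth, since masking them all wastes resolvable SNPs. Where appropriate, Gubbins removes recombination. Its exclusions should be compared between callers, because uneven removal can leave many extra sites.

Question 3. Which links are firm enough to inform the decision?

The firmest rest on the same sites and alleles from both callers and fit the stall records. The analyst should build a tree from each call set, mark conflicting branches as unresolved, and cross-check borderline clusters with polished assemblies. Because neither mapping nor assembly is always superior, both need validation against Illumina for this organism, bearing in mind that a shared caller can flatter agreement. Pooling and rescue have not been formally tested, evidence for the omission is narrow, and two callers can repeat one basecalling error.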